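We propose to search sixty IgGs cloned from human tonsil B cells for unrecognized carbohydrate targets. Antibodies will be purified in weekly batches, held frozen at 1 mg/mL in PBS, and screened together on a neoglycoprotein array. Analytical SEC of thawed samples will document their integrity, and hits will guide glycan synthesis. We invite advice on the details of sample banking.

Review: A search for unexpected binding is vulnerable to any processing step that creates it. Freezing is one, probably because it leaves some protein aggregated or partly unfolded. Antibodies with no carbohydrate target could thus become your discoveries, and send the chemists after irrelevant compounds.

The proposal should state that unstabilized IgG can emerge from the freezer with false, seemingly selective signals and an unremarkable SEC trace. Specify 0.2 M trehalose, added before the first freeze as one volume of 1 M stock per four of antibody. BSA at 1% also helps, but would obscure your SEC. Bank single-use aliquots at −80 °C and profile unfrozen references early. Make the array the test of integrity, with an identically banked antibody against a known protein. Clones binding only artifact-prone spots, such as dinitrophenylated BSA, should be expressed afresh and retested before any synthesis.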